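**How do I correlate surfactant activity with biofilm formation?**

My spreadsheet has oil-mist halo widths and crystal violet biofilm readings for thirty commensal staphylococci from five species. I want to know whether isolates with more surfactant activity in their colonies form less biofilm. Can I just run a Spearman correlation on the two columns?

**Best answer:** Check the activity ranks first, since Spearman depends on them. Halos can underrate isolates whose phenol-soluble modulins stay near the colony, possibly through poor solubility, and that could distort your correlation.

For every isolate, vortex an unsprayed colony in 500 µL of sterile water for 10 seconds, then match optical densities. Measure a 20 µL drop's diameter after one minute on Parafilm, including water and 1% SDS controls. Wider drops show greater activity without requiring migration.

The bias's usual size is unknown, so correlate biofilm with each assay separately. The drops address your question about colony activity.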